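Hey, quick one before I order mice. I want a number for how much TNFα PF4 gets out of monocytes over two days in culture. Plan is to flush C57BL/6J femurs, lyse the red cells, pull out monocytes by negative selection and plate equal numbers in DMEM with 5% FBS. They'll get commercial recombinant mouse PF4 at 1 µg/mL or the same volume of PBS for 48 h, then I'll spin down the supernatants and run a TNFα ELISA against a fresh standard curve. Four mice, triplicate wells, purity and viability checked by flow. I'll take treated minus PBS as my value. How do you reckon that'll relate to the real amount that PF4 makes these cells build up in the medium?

The first thing I'd weigh is endotoxin in the PF4, since PBS wouldn't control for it. Commercial preparations are typically specified below 0.1 to 1 EU per µg, which at your dose means a ceiling of roughly 10 to 100 pg/mL of LPS, with the actual level often lower. The top of that range could add some TNFα and matter if the PF4 response were tiny. With a low-endotoxin lot, though, it's unlikely to dominate in mouse marrow monocytes, which are generally less LPS-sensitive than human blood monocytes.

Some TNFα will also be taken up or degraded over 48 hours, and PF4 may keep more cells alive than PBS does. Those would matter for total secretion or output per cell, but you're asking what builds up in the medium, so both belong in your number.

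I'd expect treated minus PBS to be a fair estimate of the real net accumulation, within ordinary ELISA error. Go ahead, choosing a lot certified below 0.1 EU per µg and making the standards in your culture medium. Average the wells for each mouse and report PF4-induced TNFα at 48 hours, along with the plated cell number and volume.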